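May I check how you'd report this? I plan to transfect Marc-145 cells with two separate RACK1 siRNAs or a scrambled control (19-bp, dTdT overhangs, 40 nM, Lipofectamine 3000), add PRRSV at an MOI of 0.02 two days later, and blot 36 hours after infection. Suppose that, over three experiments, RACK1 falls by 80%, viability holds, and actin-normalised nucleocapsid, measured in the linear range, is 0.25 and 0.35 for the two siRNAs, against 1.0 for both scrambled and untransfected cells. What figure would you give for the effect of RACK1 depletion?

The nucleocapsid band measures viral protein accumulated across the culture, reflecting both how many cells are infected and how much each contains. Cell loss or blot saturation could distort it, but preserved viability, actin normalisation and measurement in the linear range leave little room for a threefold to fourfold artefact.

If RACK1 were irrelevant, both siRNAs should give values near 1.0 unless they suppressed the virus another way. Interferon induction is one candidate, since PRRSV is sensitive to it. However, 19-bp duplexes with dTdT overhangs are poor triggers in these cells, and the match between scrambled and untransfected cultures argues against a general transfection effect. Sequence-specific off-target activity remains possible, but two separate sequences would have to produce similar suppression by coincidence, which is unlikely.

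The low MOI affects what the number means. Starting at 0.02, a 36-hour infection allows more than one round of replication, so a smaller defect per round can compound. The figure is therefore valid for that time and dose, without identifying the affected step or measuring infectious yield.

The appropriate figure is a reduction in nucleocapsid of about 70%, with both siRNAs shown separately. Suitable wording would be: "RACK1 knockdown of about 80% reduced PRRSV nucleocapsid accumulation by 75% and 65% with two independent siRNAs, relative to scrambled control, at 36 hours after infection (MOI 0.02, three experiments), without loss of viability."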